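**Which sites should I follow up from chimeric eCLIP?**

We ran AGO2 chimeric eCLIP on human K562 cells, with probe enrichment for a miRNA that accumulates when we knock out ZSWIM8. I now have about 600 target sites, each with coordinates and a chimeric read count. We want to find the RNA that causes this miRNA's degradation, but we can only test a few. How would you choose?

**Best answer**

The usual choice is the highest read counts, but those reflect expression, binding and ligation efficiency, and mostly mark ordinary targets. Let chimeras establish binding only. Degradation usually needs extensive 3′ pairing, so require a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments need positive vertebrate phyloP scores. Rank by RNAhybrid energy for the miRNA's 3′ region alone, most negative first. Results vary between labs, so check that known triggers rank highly.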